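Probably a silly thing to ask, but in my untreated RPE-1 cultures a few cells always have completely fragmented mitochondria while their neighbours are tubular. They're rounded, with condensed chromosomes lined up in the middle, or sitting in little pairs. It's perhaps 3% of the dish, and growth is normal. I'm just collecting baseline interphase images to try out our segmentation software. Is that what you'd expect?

Yes, those are normal dividing cells. The rounded ones with aligned chromosomes are in metaphase, and the little pairs are daughters finishing division. Around 3% is reasonable for growing RPE-1 cultures.

Mitochondria fragment during mitosis as CDK1-cyclin B promotes Drp1 activity, which helps share them between the daughters. The tubular network then reforms in early G1.

For your interphase baseline, image flat, well-spread cells with intact nuclei, and consistently exclude rounded cells and newly divided pairs. Base that exclusion on cell shape and DNA appearance, so that you keep the natural variation in interphase mitochondria. Save a few mitotic images too, as they make a handy test of how the software handles fragmented mitochondria.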